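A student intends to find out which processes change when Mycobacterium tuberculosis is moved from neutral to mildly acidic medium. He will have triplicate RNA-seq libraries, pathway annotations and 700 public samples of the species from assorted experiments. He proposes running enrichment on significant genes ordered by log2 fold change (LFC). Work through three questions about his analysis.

1. What will his ordering favor?

It will favor pathways whose genes fluctuate widely across conditions, since such plastic genes show larger fold changes.

2. How can he detect and adjust for this?

Using normalized public data as log2(RPKM + 1), he fits gene standard deviations against means by LOESS. Plasticity equals the residual plus the average fit. If its Spearman correlation with |LFC| is positive among significant genes, he fits log10|LFC| against log10(plasticity), once for rising genes and once for falling genes. Each receives sign(LFC) × (10^e + 10^m), with e its residual and m its group's mean fitted value.

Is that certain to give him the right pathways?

No. Improved accuracy hasn't been established, and a correlation that falls to zero confirms only the arithmetic. The discounted changes could be nonspecific, or could be central to coping with acid.

3. What belongs in his report?

Both enrichments belong there, with pathways marked gained, lost or consistent at adjusted P < 0.1. On average, somewhat over half of the combined hits are shared. He should seek independent confirmation of gains and leave losses open.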